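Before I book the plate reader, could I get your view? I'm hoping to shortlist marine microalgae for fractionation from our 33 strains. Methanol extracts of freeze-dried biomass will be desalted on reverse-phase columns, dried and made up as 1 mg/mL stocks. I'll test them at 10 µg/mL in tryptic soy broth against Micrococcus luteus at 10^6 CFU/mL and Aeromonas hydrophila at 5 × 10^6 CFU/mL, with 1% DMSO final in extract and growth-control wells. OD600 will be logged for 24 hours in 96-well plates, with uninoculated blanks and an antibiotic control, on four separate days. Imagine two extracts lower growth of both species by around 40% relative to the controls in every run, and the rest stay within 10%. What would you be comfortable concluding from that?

Algal pigments can absorb at 600 nm, but at 10 µg/mL they should contribute very little, and they would raise the reading, so they can't explain a drop. DMSO is matched, the salts have been removed, and 31 identically processed extracts do almost nothing, which argues against a processing artefact. A 40% reduction on four separate days is also well clear of that 10% background.

I'd be comfortable concluding that those two extracts reproducibly, though partially, inhibit growth of both a Gram-positive and a Gram-negative species at 10 µg/mL. That's promising for unfractionated material, and those are the two strains I'd take forward.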